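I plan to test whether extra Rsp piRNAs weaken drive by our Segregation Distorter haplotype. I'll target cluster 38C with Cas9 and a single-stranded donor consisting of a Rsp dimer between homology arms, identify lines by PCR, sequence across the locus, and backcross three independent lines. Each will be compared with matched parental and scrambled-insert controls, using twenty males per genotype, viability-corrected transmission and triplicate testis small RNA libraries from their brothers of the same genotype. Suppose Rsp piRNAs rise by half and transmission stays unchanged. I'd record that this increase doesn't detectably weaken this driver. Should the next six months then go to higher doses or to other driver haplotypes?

That wording is fair, but choosing the next step depends on what a rise by half amounts to. The parental and scrambled controls in my drive comparison all carry SD. If the driver depresses Rsp piRNAs, I am measuring the gain from a depleted baseline. A fall to a fifth of normal, for example, would be repaired only to three-tenths, and unchanged transmission would say little about whether restoring them protects sperm. I don't know that the gap is so large, and these controls can't tell me.

Could something else separate the insert lines from their controls? Cluster 38C is on chromosome 2, close enough to the centromere that backcrossing will tend to carry the original Rsp array along with the insert. That would matter if the controls had different arrays, but matched lines from the same parental chromosome should share it, and three independent lines make a chance change in copy number unlikely to fool me. The scrambled insert covers disruption of the cluster, sequencing covers a collapsed dimer, and the viability correction covers unequal survival of progeny. Brothers of the same genotype are reasonable proxies, although whole testes won't show whether the extra piRNAs reach the relevant stage.

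There is also a risk that a strong driver sits so far past its threshold that modest protection leaves transmission unmoved. Other haplotypes would bring different modifiers while keeping the same small dose, so I could easily spend six months collecting equally ambiguous negatives.

I'll put the time into higher doses against this driver, using longer Rsp arrays at 38C in the same parental chromosome. To set the target, I'll add triplicate testis libraries from males carrying that unedited responder chromosome over a non-driving homolog, matched as closely as possible to SD in Rsp content. If piRNAs reach or exceed that level and transmission still holds, simple shortage becomes an unlikely explanation, and other haplotypes will be worth their cost.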